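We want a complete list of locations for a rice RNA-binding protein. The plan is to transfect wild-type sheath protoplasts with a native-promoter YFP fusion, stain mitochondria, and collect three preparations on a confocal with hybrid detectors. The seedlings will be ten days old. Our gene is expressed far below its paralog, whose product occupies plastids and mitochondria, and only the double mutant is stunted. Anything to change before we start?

**Accepted answer:** Yes, add a genotype. You are trying to find every location of a rare protein in cells well supplied with a relative that appears to cover for it. A relative like that, even untagged, can affect which locations are visible, and extra sensitivity need not recover the missing ones. The evidence comes from a single Arabidopsis pair, with no known mechanism, so in rice this is a suspicion to test.

Your mutant phenotypes point to redundancy, and the paralog's distribution tells you where to look. Should YFP appear in just one of its two organelles, you might wrongly declare your protein exclusive to that one.

Run the native-promoter fusion in the paralog's verified single knockout alongside wild type. Avoid the stunted double mutant, whose poor health would complicate interpretation. As a second test, express the fusion from a strong promoter in wild type. Set thresholds from dye-only cells of each genotype, and keep acquisition settings identical between them. An extra organelle seen in both tests supports targeting there. List each location together with the conditions that revealed it.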